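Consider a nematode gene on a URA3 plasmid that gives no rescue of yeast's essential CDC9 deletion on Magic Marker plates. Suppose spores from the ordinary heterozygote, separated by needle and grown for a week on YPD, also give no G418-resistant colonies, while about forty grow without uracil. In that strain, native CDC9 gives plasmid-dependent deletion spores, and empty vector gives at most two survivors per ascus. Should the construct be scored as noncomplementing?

Plating alone misses real rescues in some labs, but these data already include tetrads. Each tetrad holds two wild-type and two deletion spores, and the plasmid segregates independently of the deletion. Forty wild-type carriers therefore imply that roughly forty deletion spores also received it. If the construct rescued, some would form G418-resistant colonies, even if small. The native control shows that such spores can be recovered, and empty vector confirms that the deletion is lethal. None grow with the nematode gene, so score it as noncomplementing.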